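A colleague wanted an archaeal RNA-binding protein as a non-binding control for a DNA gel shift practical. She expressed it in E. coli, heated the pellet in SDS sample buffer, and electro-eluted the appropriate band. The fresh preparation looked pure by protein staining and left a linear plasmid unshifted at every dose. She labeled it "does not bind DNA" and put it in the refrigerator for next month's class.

Retest the protein after RNase digestion, beside a mock digest of the same age, before relying on that label. Heating in SDS and gel purification do not guarantee removal of bacterial RNA, which can conceal DNA binding. It may also decay in the refrigerator, so her negative control could start shifting DNA by class time.

She should begin with 0.5 units of RNase A and 20 units of T1 per 500 ng protein, for 30 minutes at 37°C, and settle on the lowest effective dose. Both samples then go into matched plasmid titrations. Plasmid with RNase alone will reveal binding by the nuclease, while each sample without plasmid will reveal co-purified DNA.

Another blank result is convincing only if the protein survives a spin in solution, its RNA staining has vanished, and its A260/280 is roughly 0.5–0.7 once digestion products are removed. Precipitation or stubborn RNA calls for trying anion exchange, or column washes in 4–8 M urea with subsequent refolding.

How commonly RNA hides DNA binding is unknown, so her label may prove correct. Digestion also cannot repair a misfolded protein.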